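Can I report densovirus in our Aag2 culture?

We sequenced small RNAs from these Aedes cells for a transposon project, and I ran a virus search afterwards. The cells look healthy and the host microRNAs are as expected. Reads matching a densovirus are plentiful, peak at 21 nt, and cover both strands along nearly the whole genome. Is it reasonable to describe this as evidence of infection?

Yes, report it as evidence of infection, and show the length and strand coverage plots. Small RNA screens mislead when an absence of reads is taken to mean clean cells, because an infected stock may produce none. That situation needs PCR before any verdict. Your cells, however, are plainly processing viral RNA. A 21-nt peak on both strands points to a double-stranded source, and the broad coverage is unlike the localized antisense piRNAs that an integrated fragment might give. The ordinary interpretation holds for your culture.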